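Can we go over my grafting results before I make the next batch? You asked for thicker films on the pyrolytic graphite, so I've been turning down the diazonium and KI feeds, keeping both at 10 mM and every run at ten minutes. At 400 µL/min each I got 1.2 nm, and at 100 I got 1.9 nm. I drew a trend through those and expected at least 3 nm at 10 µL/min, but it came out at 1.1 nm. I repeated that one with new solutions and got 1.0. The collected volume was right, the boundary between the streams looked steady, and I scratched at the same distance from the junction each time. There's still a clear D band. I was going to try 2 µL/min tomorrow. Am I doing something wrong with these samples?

Your technique looks sound, but skip 2 µL/min, which will probably give a monolayer (about 1 nm) at best. You've most likely passed the optimum flow. Slowing down initially gives the reagents longer to react, but making aryl radicals also makes iodine, which at slow flow probably accumulates and traps them before they graft. The D band supports grafting but doesn't measure thickness.

Tomorrow, go back to 100 µL/min each and run for 60 and 120 minutes, with a ten-minute control. Growth after the first layer is slow, but longer runs supply more radicals without raising the iodine concentration. If there's room, try 50 and 200 for ten minutes to bracket the optimum. If thickness plateaus with time, try 20 mM feeds and recheck the optimum, since they also make more iodine. Rinse well before measuring.

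Also scratch an existing 10 µL/min sample nearer the junction. A thicker film there would fit iodine building up downstream, though reagents being used up could look similar.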